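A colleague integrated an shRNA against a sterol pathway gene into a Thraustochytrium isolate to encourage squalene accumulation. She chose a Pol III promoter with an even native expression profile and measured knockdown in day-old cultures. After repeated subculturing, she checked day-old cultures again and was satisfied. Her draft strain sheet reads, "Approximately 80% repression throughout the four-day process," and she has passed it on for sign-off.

The word "throughout" is unsupported. Every sample came from a culture of the same age, so her checks address inheritance of silencing and leave its persistence within a run untested.

In the related Schizochytrium, shRNA repression slackens over several days even when the promoter's native transcript holds level. One possible explanation is the absence of RNA-dependent RNA polymerase (RdRP), which amplifies the silencing signal. She should check whether her isolate has such an enzyme, native or introduced, and plan for a decline if it has none.

For Schizochytrium, the roughly 20% that an added RdRP recovers at 96 h serves as a tentative discount. She should not borrow that number for another species. Instead, she should grow three independent transformants beside the parent and sample at 24, 60 and 96 h. At each age, knockdown is one minus the ratio of normalised target mRNA in the transformant to that in the parent.

Until then, the sheet should read, "Approximately 80% at 24 h; later repression is unmeasured and may be weaker."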